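A diaminopropane linker fastened to a polymer by one end can probably bite back on itself, making a ring that joins nothing. That would explain why adding a surplus lowers the temperature at which the network softens, although moderate amounts raise it.

Simulated graphene ribbons have their own limit. Loosening carbon–hydrogen bonds lets the starting molecules fuse, but loosening them too much strips the hydrogen that keeps a ribbon flat, and cages form. The chemistries are unrelated, yet in both a helpful adjustment turns harmful when continued.

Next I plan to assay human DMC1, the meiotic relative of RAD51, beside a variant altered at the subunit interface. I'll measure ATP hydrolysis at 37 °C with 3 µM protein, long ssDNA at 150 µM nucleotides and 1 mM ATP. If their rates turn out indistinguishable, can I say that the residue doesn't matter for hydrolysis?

I too have turned one helpful adjustment far up without seeing the middle of its range, where the best performance may lie. Fifty nucleotides per protomer is my surplus linker or overloosened bond, and hydrolysis is the output at risk. Equal rates might only mean that I'd handicapped wild type, and I'd dismiss an important residue.

This happens with human RAD51, whose activity rises and then falls with ssDNA until it can match a variant with almost twofold lower turnover. For DMC1 it's only a suspicion, since its curve might level off. I'll test both proteins at 0, 1, 2, 3, 4, 6, 10, 30 and 50 nucleotides per protomer. A later variant peak would call for an independent binding assay. I'll judge the residue where wild type is fastest, taking three per protomer, or 9 µM, as my first guess.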